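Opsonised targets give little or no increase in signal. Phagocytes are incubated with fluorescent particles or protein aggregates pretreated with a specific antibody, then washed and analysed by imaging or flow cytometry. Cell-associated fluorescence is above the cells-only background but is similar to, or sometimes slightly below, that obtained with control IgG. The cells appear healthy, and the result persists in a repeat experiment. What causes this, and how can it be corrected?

The likeliest cause is that antibody-independent uptake or surface sticking is masking the Fc-mediated component. Aggregates and many particles enter readily through scavenger and other receptors, so high doses and long incubations bring both conditions to the same plateau. Try 15, 30 and 60 minutes with three- and tenfold less target, or about one to five particles per cell. Use serum-free medium containing BSA to exclude serum opsonins.

Cell-associated fluorescence also includes material that was never internalised. Run a 4°C or cytochalasin D control, and quench external green fluorescence with about 0.2% trypan blue immediately before reading. Alternatively, counterstain external targets without permeabilising. Fluorescein dims in acidic phagosomes, so efficient uptake can actually lower its signal. Alexa Fluor 488 or pHrodo avoids this.

With digestible targets, signal reflects uptake minus degradation. Fc receptor engagement can promote lysosomal clearance, so an effective antibody may leave cells dimmer, as with immunostained tau in primary microglia. This is less certain for other targets or direct dyes, which can outlast the protein. Before rejecting an antibody, block Fc receptors or use an Fc-silent version. A rise in signal suggests that clearance was hiding uptake.

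Next, consider poor opsonisation. Labelling or aggregation can hide the epitope, so confirm binding to the actual labelled preparation with a fluorescent secondary. If binding is weak, reduce the labelling density or change the epitope. Titrate antibody from about 0.1 to 10 µg/ml for 30 to 60 minutes, and wash away the excess where possible. Inspect for clumping, since large complexes can be difficult to engulf.

The antibody may instead bind well but engage Fc receptors poorly, while covering sites used by other uptake receptors. Mouse IgG2a and human IgG1 are usually effective, mouse IgG1 and human IgG4 are weaker, and Fc-silent variants are suitable only as controls. Check that the cells express activating Fc receptors, and omit routine Fc block before uptake.

The quickest way to separate these causes is to include a known opsonised target, such as BSA beads with and without rabbit anti-BSA, in the time course. Enhancement with these beads points to the test antibody or target, whereas failure points to the cells or readout. Confirm any recovered increase by Fc receptor blockade. If signal remains equal or lower despite working controls, measure degradation by pulse-chase, since antibody may alter the target's fate with or without increasing entry.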